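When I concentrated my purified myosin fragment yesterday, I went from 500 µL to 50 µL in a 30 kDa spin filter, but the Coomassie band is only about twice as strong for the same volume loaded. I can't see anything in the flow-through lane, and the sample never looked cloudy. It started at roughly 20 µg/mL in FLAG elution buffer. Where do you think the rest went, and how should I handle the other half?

Most of it probably stuck to the membrane and plastic. You started with only 10 µg and recovered about 2 µg, and a spin filter can adsorb several micrograms. Aggregation comes next, especially if the fragment includes the filament-forming tail, and would be invisible at this scale. Leakage is less likely unless the fragment is near the cutoff, but flow-through could be too dilute for Coomassie.

To tell, rinse the used filter with 30 µL buffer containing 0.5 M KCl, then with warm SDS sample buffer. Run both beside TCA-precipitated flow-through. Protein in the salt rinse suggests filaments, while protein released only by SDS was adsorbed or aggregated.

For the other half, I'd skip concentrating if your assay allows. Otherwise:

- Pretreat a small filter with 5% Tween 20 overnight and rinse thoroughly. If the assay tolerates it, add 0.1 mg/mL BSA to the sample as carrier.
- Use a 10 kDa cutoff if it leaked, or 0.3 to 0.5 M KCl if it formed filaments.
- Spin cold in short bursts, mixing between them, and stop near 100 µL. Rinse the membrane with 20 µL buffer and pool in a low-binding tube.

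If it's only for a gel, just TCA-precipitate it. Next prep, use less FLAG resin and elute in small fractions so the peak needs no concentrating.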